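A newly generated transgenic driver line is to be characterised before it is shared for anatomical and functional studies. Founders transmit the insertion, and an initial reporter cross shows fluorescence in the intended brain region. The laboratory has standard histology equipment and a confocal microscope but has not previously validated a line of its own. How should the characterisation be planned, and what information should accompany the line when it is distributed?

Establish a stable stock, then test specificity, reproducibility and function.

1. Outcross two or three independent founders separately, map the insertions and confirm single-locus inheritance.
2. Cross to nuclear and membrane reporters. Image five to ten animals per sex over two generations, including driver-only and reporter-only controls.
3. Co-stain with an established marker, quantifying the fraction of labelled cells that are correct and of target cells labelled.
4. Survey the whole nervous system, other organs and earlier stages. Adult-restricted induction helps distinguish current from developmental expression.
5. Compare viability, morphology and behaviour with non-carrier siblings, and verify one functional effector. Check arbor extent against an independent driver or published reconstructions, since a driver may stunt even brightly labelled neurons, at least in flies.

Distribute the line with its construct map, insertion site, background, genotyping protocol, husbandry notes, reporter details, representative stacks, cell counts, any independent confirmation of morphology, known off-target expression and transfer terms. Deposit a backup with a stock centre.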